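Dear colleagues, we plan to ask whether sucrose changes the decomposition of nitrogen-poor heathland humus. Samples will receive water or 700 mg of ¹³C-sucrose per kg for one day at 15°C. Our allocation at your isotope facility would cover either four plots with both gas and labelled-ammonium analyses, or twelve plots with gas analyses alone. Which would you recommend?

Thank you for asking before booking. The larger design rests on one indicator, whose production your treatment could change directly. Replication cannot distinguish that from a change in the underlying process. Microbiologists face this with a supposed iron-shortage gene that rises reliably in pump-deficient bacteria. A different stress pathway drives it, and it takes other readouts to show that.

For you, the indicator is native CO₂, and the competing influence is sucrose as an alternative fuel. Twelve plots might agree that decomposition had slowed when the microbes had only changed what they respired.

We recommend the four plots. In spruce organic soil, glucose can reduce native respiration while gross nitrogen mineralisation grows severalfold, probably through such a change of diet. We can only suspect this for sucrose in heathland, and paired measurements should show whether it applies. For every gas jar, including controls, prepare three more with the same treatment plus ¹⁵NH₄Cl at 3 mg N per kg. At 0, 4 and 24 hours, shake 10 g with 50 mL of 1 M KCl for an hour, filter, and send us the extracts for pool dilution. We will report both fluxes, treating agreement as support for a change in decomposition and divergence as decoupling.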